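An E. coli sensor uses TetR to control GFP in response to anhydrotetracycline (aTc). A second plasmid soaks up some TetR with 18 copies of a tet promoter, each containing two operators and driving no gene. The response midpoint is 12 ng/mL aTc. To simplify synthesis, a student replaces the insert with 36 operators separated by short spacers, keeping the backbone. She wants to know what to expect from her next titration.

**Will the same 36 operators give the same curve?**

Probably not. Bare, spaced operators capture TetR better than operators inside promoters. Expect more uninduced GFP, lower fold induction and a midpoint below 12 ng/mL.

**Why would a promoter without a gene matter?**

It can still initiate transcription, which may disturb repressor binding, although that explanation is unproven.

**What should she do?**

She should titrate both versions together, adding lower doses. To keep her original response, she should test shorter bare arrays, since no general conversion factor is established.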